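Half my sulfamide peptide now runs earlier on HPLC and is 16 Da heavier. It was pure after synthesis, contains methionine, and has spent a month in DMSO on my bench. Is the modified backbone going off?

Your backbone is very probably fine. An extra 16 Da with earlier elution is classic methionine sulfoxide, unsurprising after a month in DMSO. MS/MS can confirm it through a 64 Da loss.

Use fresh solid if you have it. Otherwise, repurify the good half or reduce the mixture:

1. Remove the DMSO by diluting with water, desalting on C18 and lyophilising.
2. Treat a small portion with about 20 equivalents each of ammonium iodide and dimethyl sulfide in TFA on ice for 30 minutes, checking by LC-MS that the sulfamide survives. Cysteine and tryptophan can suffer side reactions.
3. Quench with aqueous ascorbic acid and repurify.

Store dry aliquots at minus 20 °C, and repeat any important assays run with the old stock.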